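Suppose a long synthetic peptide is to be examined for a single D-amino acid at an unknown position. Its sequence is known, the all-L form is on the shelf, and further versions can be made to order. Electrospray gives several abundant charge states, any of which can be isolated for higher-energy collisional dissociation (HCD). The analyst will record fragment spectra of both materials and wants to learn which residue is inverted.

Inversion changes no fragment mass, so the evidence must come from intensities, and precursor charge can decide whether it appears. In liraglutide, the 4+ ion reveals central D-residues through stronger doubly charged y ions nearby. The 3+ ion fragments completely without revealing them. Coverage is therefore the wrong basis for choosing a precursor.

Transfer to other peptides is unproven, so begin with an epimer whose D-residue is at a known central position. Run it and the all-L form at every abundant charge, scanning collision energy for each. Look for a fragment near that position that differs significantly between the forms but not between separate all-L runs.

Under those conditions, collect 20 spectra per sample. Divide each fragment intensity by the matched total, subtract the reference values and apply a t-test. For N residues, a gain in y(n) suggests residue N − n or its predecessor. This offset rests on few sites, so confirm with synthetic epimers. A flat profile never excludes a D-residue.

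Adopt the charge and energy that expose the known epimer, and change methods if none does.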